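An oxygenase assay is meant to reveal what an enzyme makes. Extra ferrous iron is routinely supplied, but if the product contains an oxygen–oxygen bond, it can be replaced by an isomer, probably because free iron cleaves that bond. In general, an ingredient that drives the desired reaction may also transform what you came to identify.

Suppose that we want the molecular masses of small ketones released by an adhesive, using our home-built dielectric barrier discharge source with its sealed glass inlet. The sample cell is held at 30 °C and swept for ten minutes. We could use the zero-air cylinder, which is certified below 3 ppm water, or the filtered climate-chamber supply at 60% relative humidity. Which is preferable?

The reagent ions correspond to the iron, and the ketones to the fragile product. If the ions do more than add charge, we will record masses that are too low and count too many compounds.

In active-capillary sources, very dry air can sustain proton transfer from m/z 29, probably N₂H⁺, instead of producing mainly NO⁺ adducts. Small ketones break up almost completely, so full scans resemble collision-induced spectra of the protonated molecule, MH⁺. Our design may behave likewise, so prefer the chamber supply. Whereas the enzyme assay is improved by omitting something, this one should benefit from added water.

1. Equilibrate on chamber air for at least eight minutes.
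2. Scan a blank from m/z 10. Look for water clusters at 37 and 55, rather than 29, 30 and 32.
3. Run pure 2-pentanone, which should give mainly 87 and its hydrate at 105.
4. If it does, measure the adhesive at the same humidity and settings.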